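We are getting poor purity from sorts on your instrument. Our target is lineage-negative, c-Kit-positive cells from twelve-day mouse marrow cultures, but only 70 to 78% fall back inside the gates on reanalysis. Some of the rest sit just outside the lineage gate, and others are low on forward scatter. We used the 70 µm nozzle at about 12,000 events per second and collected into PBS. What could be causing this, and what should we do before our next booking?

My best bet is a mixture of sort damage and a tight lineage gate, rather than the wrong cells being sorted.

- The low forward scatter events are probably dying cells or debris. Cultured cells are larger than fresh marrow and tolerate high pressure and plain PBS poorly. Use the 100 µm nozzle at about 20 psi and 3,000 to 5,000 events per second. Collect into chilled, serum-coated polypropylene tubes containing medium with 20% FBS.
- The near misses probably reflect measurement spread, since autofluorescent cultured cells close to a boundary can fall on either side when reread. Any mast cells can add to this by binding lineage antibodies nonspecifically, forming a dim population that a fluorescence-minus-one (FMO) gate cuts through. Set the gate on the same culture stained with the full panel, swapping the lineage antibodies for matched isotype controls. Sort well inside it, and judge purity against the full negative population.
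- Doublets or carryover are likelier if you see clearly lineage-bright cells. Gate singlets, use purity mode, and flush until clean buffer gives almost no events before reanalysis.

Before booking, stain a spare well and check that your target is what you intend. By day twelve, especially with SCF and IL-3, many lineage-negative, c-Kit-positive cells can be mast cells, which standard lineage cocktails do not reliably exclude. If you want progenitors, add FcεRIα in its own channel and exclude positive cells, along with c-Kit-bright cells with high side scatter. Compare the isotype tube with a lineage FMO too. If they agree, the FMO is enough. If FcεRIα-positive cells shift upwards, try titrating heparin into the Fc block to reduce the sticking.

On the day, bring filtered cells at about 5 million per mL in calcium-free buffer with 2% FBS and 1 mM EDTA, plus unstained, single-colour and gating controls. Include DAPI to exclude dead cells. We can sort a few thousand first and reanalyse immediately with fresh DAPI. Positive, low-scatter events indicate damage, live cells hugging the boundary indicate spread, and the same debris in a buffer-only tube indicates background. Aim for at least 90 to 95% purity among live singlets.

If it still falls short, deplete lineage-positive cells magnetically beforehand, or do a yield sort followed by a purity sort.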